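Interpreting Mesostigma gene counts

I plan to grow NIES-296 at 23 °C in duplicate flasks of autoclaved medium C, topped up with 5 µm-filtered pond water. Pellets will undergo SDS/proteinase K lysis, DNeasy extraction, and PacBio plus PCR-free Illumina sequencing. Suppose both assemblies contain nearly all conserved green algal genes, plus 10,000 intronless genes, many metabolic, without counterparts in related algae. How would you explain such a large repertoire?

Let's start with what differs between our assemblies and the algal genomes we are comparing them with. Those references each represent one organism, whereas ours represent everything in the pellet. We autoclaved the medium, but then added pond water through a 5 µm filter, which passes most bacteria and viruses. Bacteria can grow on algal exudates, pellet with the cells and release DNA during SDS/proteinase K lysis.

Could they supply enough genes? At roughly 3,000 to 5,000 genes per bacterium, we need only two or three well-covered genomes. Their genes would be intronless, often metabolic and absent from related algae. Viruses might contribute, but fit that repertoire less well, and horizontal transfer on this scale is implausible.

Would our checks cancel the error? Both flasks receive pond water, and both platforms read the same mixed DNA, so agreement is expected. Recovering the conserved algal genes shows completeness, but says nothing about purity.

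We should therefore read the extra genes as most likely belonging to pond bacteria. We can confirm this by sorting contigs by GC content, coverage and taxonomy, expecting separate bins with bacterial rRNA and ribosomal protein genes, perhaps even circular chromosomes. We would credit a candidate to Mesostigma only where long reads join it to unmistakably algal sequence. For a clean count, we should regrow from a verified axenic stock, with the pond water autoclaved or omitted, and expect most of the 10,000 to disappear.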